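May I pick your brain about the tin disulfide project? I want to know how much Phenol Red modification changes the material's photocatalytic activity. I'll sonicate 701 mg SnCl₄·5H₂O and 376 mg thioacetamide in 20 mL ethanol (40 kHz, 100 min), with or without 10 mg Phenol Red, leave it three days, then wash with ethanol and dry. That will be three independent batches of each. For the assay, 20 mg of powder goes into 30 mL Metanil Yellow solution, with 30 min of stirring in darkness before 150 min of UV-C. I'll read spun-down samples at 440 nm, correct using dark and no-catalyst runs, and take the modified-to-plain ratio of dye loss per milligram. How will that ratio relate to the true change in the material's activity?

Let me think about what goes into that ratio. The dark runs account for adsorption and any colour washing off the powder, and the no-catalyst runs account for direct UV-C bleaching. What remains is light-driven dye loss due to the solid. Both powders share the same lamp, dye and loading, and three independent batches will show whether a difference exceeds synthesis scatter.

I do wonder about surface area, since Phenol Red could alter crystal growth and give you finer or more porous particles. Would that mislead you? Only if you were claiming that each square metre of surface had become more reactive. You are asking how much the modification changes the material's activity, and exposing more surface per milligram is a legitimate way for it to do so. Equal masses are therefore the right comparison. An area measurement would help explain the result, but it wouldn't correct it.

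As for the arithmetic, dye loss tracks rate while plenty of dye remains. If the solutions become largely bleached, use earlier readings or first-order rate constants, because the endpoints converge as the dye runs out.

So, read in that range, your ratio should be a fair estimate of the true change in activity per milligram, within the batch-to-batch uncertainty. A value of 1.5 would mean the modified powder is about 50% more active at decolourising Metanil Yellow under your conditions.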